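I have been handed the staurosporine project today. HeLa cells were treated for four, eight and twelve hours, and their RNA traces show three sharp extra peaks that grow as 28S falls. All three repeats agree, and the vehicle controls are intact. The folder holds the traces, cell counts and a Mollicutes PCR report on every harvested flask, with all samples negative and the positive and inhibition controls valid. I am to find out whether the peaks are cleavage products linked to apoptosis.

My first question is whether I can attribute these peaks to the cells' own response. That becomes doubtful when drug-treated cultures have an unknown infection status, because Mycoplasma can turn diffuse rRNA degradation into a few reproducible bands while leaving untreated controls intact. Here, the Mollicutes PCR covers Mycoplasma, its controls worked, and it was run on the very flasks that supplied the RNA. I can go straight to the cleavage question.

I will size the fragments and run northern blots with probes for both ends of 28S to establish their origin and roughly locate the cuts. Then I will repeat the time course with and without a pan-caspase inhibitor, extracting vehicle and inhibitor-only controls alongside. Parallel wells will provide caspase activity and sub-G1 DNA content.

Apoptosis can produce discrete rRNA fragments, so the hypothesis is reasonable. If the bands follow caspase activation and fade with the inhibitor, I will report caspase-dependent cleavage. Identifying the nuclease would take separate experiments.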